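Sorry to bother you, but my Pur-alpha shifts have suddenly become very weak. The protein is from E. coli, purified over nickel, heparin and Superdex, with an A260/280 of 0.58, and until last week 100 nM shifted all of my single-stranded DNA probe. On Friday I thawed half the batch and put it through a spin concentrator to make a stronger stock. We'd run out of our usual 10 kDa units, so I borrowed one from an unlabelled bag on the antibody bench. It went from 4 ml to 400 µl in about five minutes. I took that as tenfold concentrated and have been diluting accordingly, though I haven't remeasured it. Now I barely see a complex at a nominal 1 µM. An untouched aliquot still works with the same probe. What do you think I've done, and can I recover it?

Most likely you borrowed a 50 or 100 kDa concentrator, both common for antibodies, and your Pur-alpha went through the membrane. It's only about 35 kDa per chain, and that quick spin fits a large cutoff. If you still have the flow-through, put it on ice, because it may contain nearly all your protein.

Measure the A280 of the retentate and flow-through against buffer, and run equal volumes on a gel beside the untouched aliquot. The retentate should be ten times stronger than that aliquot. If the protein is in the flow-through, concentrate it in a labelled 10 kDa unit at 4°C, or use it directly if it's strong enough. It has a good chance of being active if it stayed cold.

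If neither fraction has much, it probably stuck to the membrane or precipitated there. Leave 200 µl of buffer with 0.5 M NaCl in the unit for fifteen minutes, then pipette gently over the membrane, though recovery may be poor. If the retentate really is concentrated, aggregation is likelier, so spin it hard for ten minutes and remeasure the supernatant.

Titrate anything you recover against the good aliquot before trusting it. If the flow-through has gone down the sink, carry on with the untouched half, and next time keep every fraction until you've measured the stock.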